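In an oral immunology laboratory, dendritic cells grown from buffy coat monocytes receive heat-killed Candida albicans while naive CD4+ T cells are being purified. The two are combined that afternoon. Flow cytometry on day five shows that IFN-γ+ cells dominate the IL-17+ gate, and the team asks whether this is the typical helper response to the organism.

Such profiles arise readily when T cells meet dendritic cells that have only just sensed a fungus. Dectin-1 needs many hours to bring about TGF-β activation, leaving IFN-γ unchecked as differentiation begins. Waiting two days can invert the picture. Before calling the response typical, prepare matched dendritic cells stimulated for 3 h and 48 h, and include a 3 h co-culture containing active TGF-β1 at 20 ng/ml. Compare the percentage of IL-17+ cells expressing IFN-γ. A steep fall under both changes points to the same-day schedule as the cause.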